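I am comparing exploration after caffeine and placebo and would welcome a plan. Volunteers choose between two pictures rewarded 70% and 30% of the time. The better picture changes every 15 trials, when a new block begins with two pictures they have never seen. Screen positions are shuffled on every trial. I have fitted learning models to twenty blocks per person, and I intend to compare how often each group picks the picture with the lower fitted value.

Learned values adjust quickly when rewards change, while a bias built by repeated choosing fades slowly. That causes trouble when a long-favoured option stays on offer after becoming the worse one, because habitual choices of it are then counted as exploration.

In your task, each block brings two unfamiliar pictures. No earlier favourite is there to return to, and shuffling positions prevents a practised side from lining up with the worse picture. Your intended score is suitable, so go ahead with it.

Start both pictures at equal values in every block, and extract the values as they stood before each choice. Leave out ties, including each block's first trial. For each volunteer, divide the number of lower-valued choices by the number of remaining trials. Compare caffeine with placebo using a logistic mixed model of those choices with a random intercept for volunteer, and report the effect with its confidence interval.

As with any score built on fitted values, check that the model reproduces both groups' learning curves. You do not need to separate choices by old and new favourite.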